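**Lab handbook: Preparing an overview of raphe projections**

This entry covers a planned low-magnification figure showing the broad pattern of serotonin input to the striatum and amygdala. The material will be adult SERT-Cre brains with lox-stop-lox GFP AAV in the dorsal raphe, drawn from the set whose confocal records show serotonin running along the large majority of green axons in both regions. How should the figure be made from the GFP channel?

1. **Use GFP directly for these two regions.** Green fibers can overstate a serotonin projection when their identity rests on cell bodies alone, because Cre-dependent vectors can express without Cre. Here the axons themselves are confirmed in both fields of the same brains, so GFP gives the right broad picture.

2. **Select sections spanning each region.** Matching atlas levels across animals keeps anatomical differences from being mistaken for differences in innervation.

3. **Image with fixed settings and avoid saturation.** Readers need to be able to compare dense and sparse zones.

4. **Display all the green fibers.** The few without serotonin signal will not overturn the overall pattern, whether they are faintly stained serotonin axons or belong to other neurons. There is no need to remove them or repeat the staining.

5. **Add regional outlines and scale bars.** These let readers locate the fibers within the striatum and amygdala.

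6. **Cite the existing confocal records in the legend.** They supply the evidence for transmitter identity, so label both panels as serotonergic projections and finish the figure.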